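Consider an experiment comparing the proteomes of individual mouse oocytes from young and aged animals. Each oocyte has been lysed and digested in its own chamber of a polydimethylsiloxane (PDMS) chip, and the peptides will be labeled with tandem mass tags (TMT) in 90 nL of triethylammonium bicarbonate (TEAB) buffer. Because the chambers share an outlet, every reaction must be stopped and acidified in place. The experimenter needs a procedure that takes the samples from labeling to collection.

The reactor material determines the choice of quencher. Hydroxylamine is standard in tubes, but inside PDMS, hydroxylamine followed by formic acid can produce bubbles and darken the channels. Bubbles displace sample and obstruct flow. Tris, whose primary amine consumes leftover TMT, avoids the problem even when TEAB is present.

After an hour of labeling, add 30 nL of 200 mM Tris at pH 8 to give 50 mM. Shake for one hour. The familiar 15-minute quench is too short, since mixing on a chip can itself take 20 minutes. Next, add 120 nL of 10% formic acid to reach 5%, then pool and desalt on C18. Each reactor must therefore hold 240 nL.

The incompatibility rests on qualitative observations from one platform, and its mechanism is unproven. Before committing oocytes, confirm that a blank chip stays clear through acidification. The Tris conditions are a starting point, so also add unlabeled peptide after a trial quench. If it acquires tags, increase the time or concentration.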